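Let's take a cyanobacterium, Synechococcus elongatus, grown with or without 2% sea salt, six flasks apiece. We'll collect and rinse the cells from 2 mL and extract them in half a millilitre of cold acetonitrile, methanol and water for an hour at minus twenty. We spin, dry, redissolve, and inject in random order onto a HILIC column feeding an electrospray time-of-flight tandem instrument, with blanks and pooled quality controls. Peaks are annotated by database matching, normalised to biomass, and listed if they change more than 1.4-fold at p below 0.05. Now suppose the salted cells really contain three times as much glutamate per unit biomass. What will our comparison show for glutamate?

Let's follow the glutamate from the cell to the peak. It is small, free and very soluble, so our first chance to lose it is the rinse. Cells adapted to 2% sea salt can dump solutes within seconds if we put them in plain water, and they would lose more than the controls. We would need to lose over half of their pool, relative to controls, to drag threefold below 1.4-fold. A water wash could do that, but a quick rinse matched to each culture's osmolarity should not, and nothing here requires a mismatched one.

Next, cold aqueous acetonitrile and methanol stop the enzymes and release glutamate well. Little stays in the pellet, and it survives drying and redissolving, with similar small losses in both groups.

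At the instrument, could we pick the wrong peak or get a biased signal? Database matches can mislead, but glutamate is abundant, retained on HILIC and has a characteristic fragment spectrum, and a standard easily confirms it. We also need no absolute calibration, because its response factor cancels in the ratio. Residual salt or accumulated sucrose could suppress the salted samples' signal, but after rinsing and chromatography, a more than twofold difference right at the glutamate peak is unlikely. Modest compression is more plausible.

So we should see glutamate listed as significantly increased in the salted cells, at roughly threefold per unit biomass, perhaps somewhat less. We just need to keep that rinse brief and osmotically matched.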